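Colour scoring gives botanists a quick count of root nodules housing symbiotic bacteria, since these are pink inside. In chickpeas treated with the hormone cytokinin, however, uninfected growths can also turn pink. Stained sections are needed to tell them apart.

Neuroscientists similarly use Pitx3-eGFP fluorescence to collect mouse dopamine neurons. It also marks neurons with little or no dopamine machinery, which distort the pooled RNA profile. In each case one sign defines a category, and outsiders bearing that sign are silently admitted.

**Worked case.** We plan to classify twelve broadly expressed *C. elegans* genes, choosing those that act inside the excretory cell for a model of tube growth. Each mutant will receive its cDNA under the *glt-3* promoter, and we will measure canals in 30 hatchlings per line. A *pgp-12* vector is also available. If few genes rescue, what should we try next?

Membership of this list also depends on one sign. Promoter activity stands for the excretory cell, as pinkness stands for infection and fluorescence for dopamine neurons. Yet hatchling canals reflect embryonic events, and both available promoters drive reporters in other embryonic tissues. Switching vectors might lengthen the list with genes that act elsewhere. How often this happens is unknown, but *pgp-12* rescue would only be consistent with autonomy.

A second identifier can clean up a count or a sort, whereas rescue requires restricting expression itself. Image candidate drivers in whole embryos across the period of outgrowth, and retest the genes with the 785 bp upstream of *T28H11.8*. Its expression is detected only in the excretory cell, from the threefold stage onward. It may miss lumen initiation, so leave failures unclassified.

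For important candidates, tag the endogenous protein with ZF1 and express ZIF-1 from that driver. Native ZIF-1 degrades tagged proteins in early somatic cells, so check hatching and canals in tag-only, no-driver animals, and use *zif-1(gk117)* for proteins required that early.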